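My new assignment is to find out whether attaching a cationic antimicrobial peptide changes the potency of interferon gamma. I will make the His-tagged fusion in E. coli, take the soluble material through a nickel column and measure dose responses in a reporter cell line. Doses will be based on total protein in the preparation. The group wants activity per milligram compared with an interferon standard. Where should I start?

My milligrams must actually be fusion. Such proteins can be captured badly on nickel even when soluble, and an eluate full of contaminants would understate potency.

Sarkosyl improves purity and recovery of interferon gamma fusions, though how is unresolved. I'll give the uncentrifuged lysate 15–18 hours of gentle room-temperature mixing with 0.2% sarkosyl, then clarify and purify, keeping that concentration during elution.

Dialysis may leave some detergent, and interferon activity isn't guaranteed to survive, so I'll process the standard alongside as a control. I'll use treated, dialyzed fusion and confirm purity and activity before comparing potencies.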